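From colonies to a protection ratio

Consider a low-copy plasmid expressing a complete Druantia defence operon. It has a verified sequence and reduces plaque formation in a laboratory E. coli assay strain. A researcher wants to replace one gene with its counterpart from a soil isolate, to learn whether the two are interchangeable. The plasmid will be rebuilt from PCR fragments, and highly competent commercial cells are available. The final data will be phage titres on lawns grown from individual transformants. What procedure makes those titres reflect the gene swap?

Transform the assembly directly into the assay strain, where the operon is known to remain intact and active. The reason follows from how a DNA molecule becomes a colony.

Let p be the fraction of assembled plasmids that are intact, and treat the rest as inactive. Let s be the chance that an intact plasmid yields a colony, relative to an inactive one. The intact fraction among colonies is then

f = ps / (ps + 1 − p).

In a tolerant host, s is near one and f is near p. If the active system harms the host, s can approach zero, taking f with it even when assembly is accurate. Overall competence cancels from the ratio, so more competent cells merely supply more broken clones. Neither recA deficiency nor a lack of methylation-dependent restriction ensures a high s.

The assay then measures

fold protection = titre on empty vector / titre on test construct.

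A broken operon gives about one, just as an incompatible replacement gene would. The procedure must therefore keep s high and confirm what was recovered.

1. Choose the proven host. Without one, transform a wild-type assembly into several strains and compare their fractions of intact, active clones.
2. Verify the replacement in a single-gene plasmid.
3. Amplify it, amplify the remaining operon plasmid as two overlapping fragments, then gel-purify and assemble all three.
4. Transform the chosen host directly, recover and select.
5. Sequence several whole plasmids and store correct clones in that host.
6. Assay beside wild type, empty vector and a deletion of the target gene, using at least three biological replicates.

If assorted inactivating changes keep appearing, change hosts before picking more colonies. This model is plausible but untested, and its support comes from narrow experience with BREX. Check it with a parallel wild-type assembly, which should also suffer damage if the host is responsible.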